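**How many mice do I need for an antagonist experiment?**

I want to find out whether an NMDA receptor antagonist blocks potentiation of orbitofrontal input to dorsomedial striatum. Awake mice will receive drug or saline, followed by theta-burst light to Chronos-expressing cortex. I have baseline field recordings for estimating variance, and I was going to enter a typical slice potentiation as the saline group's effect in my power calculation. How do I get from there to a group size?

**Best answer:** You first need potentiation to block, and your saline group may show essentially none. Some awake preparations follow slice rules, but this pathway seems barely affected by theta-burst or 5 Hz, although minutes of 60 Hz strongly depress it.

Reports are few and labs differ, so check with a drug-free pilot comparing theta-burst, five minutes at 60 Hz, and test pulses alone. Compute each animal's percentage change from baseline and subtract the controls' average. Base your power calculation on a conservative estimate of that difference and its between-mouse variability. If only depression appears, study its blockade or screen other inductions.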